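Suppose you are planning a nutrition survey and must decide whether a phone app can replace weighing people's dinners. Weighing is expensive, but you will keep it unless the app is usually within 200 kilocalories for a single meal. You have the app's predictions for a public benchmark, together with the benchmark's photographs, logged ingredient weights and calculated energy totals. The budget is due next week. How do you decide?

Most people would subtract the benchmark values from the predictions and see whether the mean difference ± 1.96 standard deviations fits within the tolerance. But that spread includes the benchmark's own mistakes. When k of n labels are too high by a large amount E, a standard deviation s becomes roughly sqrt(s² + kE²/n).

Try the arithmetic. With s at 80 kilocalories, one 9,000-kilocalorie slip in a thousand meals takes it to nearly 300. A kilogram of oil that was never served would make you reject an adequate app.

So examine the labels before the predictions. Search the extremes for impossible meals, compare ingredients with normal helpings, and check that they add up to the totals. View the photographs of suspect meals. Repair only what independent evidence supports, recalculate the energy, set aside irreparable records, and keep real feasts.

Then report the limits under both original and corrected labels, stating what you changed. The original figures connect you to published work. Base the budget on the corrected ones, which may or may not pass.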